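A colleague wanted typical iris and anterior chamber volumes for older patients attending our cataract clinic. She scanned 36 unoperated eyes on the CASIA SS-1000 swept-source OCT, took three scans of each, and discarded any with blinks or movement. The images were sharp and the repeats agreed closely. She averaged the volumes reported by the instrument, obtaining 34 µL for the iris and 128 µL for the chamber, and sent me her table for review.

These numbers come from outlines that the software draws on each radial slice. Pigment dims the iris root, and the pupil margin merges with the lens, so both ends are routinely clipped even in sharp images. Every repeat shares the omission, which survives averaging. Her iris mean is probably 7-10% low, while her chamber mean is only about 1% high.

She should reopen every slice and first extend the root to the ciliary body junction, since peripheral tissue contributes most. Next she should restore the pupil margin and posterior pigment epithelium, move the angle recess to its true apex, and fix the anterior lens surface. After a second reader's check, she can recompute V ≈ (π/N) Σ(A × r) over the 2N halves of N evenly spaced slices, where A is outlined area and r is its centroid's distance from the scan axis.

If only the readings survive, she can report roughly 37-37.5 µL and 127 µL, labeled as estimates. That adjustment has limited support and assumes comparable software and patients, so retracing is preferable.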